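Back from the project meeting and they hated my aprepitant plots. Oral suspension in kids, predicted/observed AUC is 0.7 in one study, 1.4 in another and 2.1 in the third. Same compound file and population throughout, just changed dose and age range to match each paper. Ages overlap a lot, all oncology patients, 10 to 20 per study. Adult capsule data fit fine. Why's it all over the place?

Most likely the three studies differ in ways your runs don't capture. With overlapping ages and errors in both directions, ontogeny is a poor suspect.

Check the formulation first. Aprepitant absorption depends on particle size, and an extemporaneous suspension may behave differently from the commercial one. Give each study its own formulation and meal settings.

Next, match the dosing day, AUC window and dose basis. Aprepitant is nonlinear and both inhibits and induces CYP3A4, so day 1 and day 3 aren't interchangeable. Then add any reported azoles or inducers.

Finally, simulate 100 trials at each study's size. The 0.7 and 1.4 could be sampling noise, so concentrate on the 2.1. For the team, plot each observed mean and confidence interval against that simulated spread, flagging unreported conditions, and hold off refitting.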